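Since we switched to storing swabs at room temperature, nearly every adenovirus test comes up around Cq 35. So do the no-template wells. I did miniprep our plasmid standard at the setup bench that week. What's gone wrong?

You've most likely contaminated the setup bench, pipettes or a reagent with the plasmid standard. A miniprep contains billions of copies per microlitre, and Cq 35 takes only a handful. Swab storage can't explain positive no-template wells, because they never meet a swab. Amplicon carryover is the next possibility, especially if anyone opens finished plates nearby, followed by a contaminated reagent lot.

Hold the results and review everything reported since the miniprep. Set aside opened water, master mix, primers and probe. Clean the bench and racks with fresh 10% household bleach for ten minutes, then rinse with water, as ethanol won't destroy DNA. Decontaminate or replace the pipettes, and change tip boxes and lab coats. Remember the centrifuge if your extractions share it.

To find the source in one run, prepare three sets of eight no-template wells: fresh reagents in a clean area with borrowed pipettes, fresh reagents at your usual bench, and old reagents in the clean area, handled last. If only the old reagents amplify, discard them. If the bench set does, clean again and replace the pipettes. If all three do, suspect the oligo stocks or mix lot and reorder. A PCR across the vector and insert junction can confirm plasmid. If you use SYBR, check the melts first, since a lower peak than the standard's suggests primer dimers instead.

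Once no-template wells and extraction blanks are clean, re-extract affected samples from the original swabs. Strong positives are probably real, but don't rescue the runs by lowering the Cq cutoff, since true weak positives are hidden in that background. If contamination persists, use an adenovirus assay targeting a region outside the insert.

From now on, prepare and dilute plasmid in another room with its own pipettes, and add standards last, away from the setup bench.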